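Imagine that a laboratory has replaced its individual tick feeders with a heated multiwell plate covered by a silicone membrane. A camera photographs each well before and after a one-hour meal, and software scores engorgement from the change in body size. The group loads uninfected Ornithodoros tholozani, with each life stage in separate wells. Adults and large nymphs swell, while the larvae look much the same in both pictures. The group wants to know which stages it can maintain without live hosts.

A hasty report would say that the larvae need a living animal, and it would be wrong. The camera has correctly shown that they did not feed. But this plate, like the older feeders, asks a tiny larva to attach through a membrane, and larvae of this species seem too small to manage that readily. They will, however, engorge if you immerse them in blood overnight.

So take this stage off the plate. Choose larvae that hatched 14–32 days ago and have been living in darkness at 25°C and 80% relative humidity. Get heparinized bovine blood, making sure that it is at most seven days old and negative for Borrelia by PCR.

Now comes the part to remember. You put five larvae right into 100 µL of that blood, in a 1.5 mL conical microcentrifuge tube, and you leave them overnight in a water bath at 35°C. You will lose a few, but most come through alive.

When you return, remove the blood, rinse them three times with phosphate-buffered saline, and dry them on tissue. Then take your photographs. Each swollen larva gets a tube to itself, with two holes in the lid and breathable tape beneath them, and goes back into the dark incubator to moult. Those that have not fed get another chance the following week.

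Be careful with your denominators. Feeding and death are counted among every larva you put in, whereas moulting is counted among those that fed. We do not know the ideal number of hours, so time a handful of tubes and see that they give you nymphs before committing more. We also do not know whether immersion alters later behaviour, which matters if that is what you plan to film.

Once the ticks are nymphs, return to membrane feeding, beginning with Parafilm perforated by a 23-gauge needle for the first nymphal stage.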